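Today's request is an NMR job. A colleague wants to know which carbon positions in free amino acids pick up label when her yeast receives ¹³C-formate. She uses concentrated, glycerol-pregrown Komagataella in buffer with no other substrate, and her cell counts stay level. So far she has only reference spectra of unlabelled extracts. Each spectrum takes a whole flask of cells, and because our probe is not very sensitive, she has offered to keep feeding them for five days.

I should ask her to harvest at about 24 hours, while formate is still disappearing. NMR will see the same short-lived pools that a mass spectrometer would, and extra days can leave less ¹³C in them. With just one NADH per formate oxidised, resting cells probably run short of the energy needed for assimilation. Unlabelled carbon from their biomass then replaces the label, however faithfully she feeds them. Methionine might stay enriched, but I cannot count on the rest. For sensitivity, I will use more cells and more scans.

At each feed, 5 to 12 hours apart, she should divide the fall in formate concentration since the last top-up by elapsed time and cell density. If that rate plunges early, we stop early. We will quench cold, extract in hot ethanol and compare with unlabelled-formate flasks, starting with the non-carboxyl carbons of serine and methionine.

One day is a thinly supported estimate of the best time. A spare flask harvested on day three will show whether her cells lose label, and how much.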